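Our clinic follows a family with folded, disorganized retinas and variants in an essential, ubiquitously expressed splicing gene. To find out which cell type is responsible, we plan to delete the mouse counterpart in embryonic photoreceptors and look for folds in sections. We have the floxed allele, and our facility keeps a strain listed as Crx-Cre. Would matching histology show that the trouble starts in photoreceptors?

You could get convincing folds and blame the wrong cells. If that strain carries the 12-kb promoter, it also recombines in pigment epithelium and brain, and deleting an essential gene can cause whorls, stunting, and early death. Use the 219-kb BAC-Crx-Cre, with which the same loss may block outer segments yet spare layering and growth. Confirm the construct, check that a tdTomato reporter marks photoreceptors but not pigment epithelium, and section knockouts and littermates at postnatal day 9. Evidence here is narrow, and implicating the epithelium would require deleting the gene there alone.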